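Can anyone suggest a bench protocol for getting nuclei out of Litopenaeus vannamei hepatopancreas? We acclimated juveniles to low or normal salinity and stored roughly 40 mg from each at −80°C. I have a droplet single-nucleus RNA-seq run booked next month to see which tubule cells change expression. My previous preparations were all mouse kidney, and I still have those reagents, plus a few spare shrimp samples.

Most people would mince for five to ten minutes in salt-Tris with about 0.03% Tween-20, but that is too harsh for your material. Frozen hepatopancreas gives up its nuclei as it thaws in buffer, so they sit unprotected in detergent and can become unusable. Don't count on RNase or protease inhibitors to save them. Leave out the Tween and any lysis wait.

Make a stock of 146 mM NaCl, 10 mM Tris-HCl (pH 7.5), 1 mM CaCl₂ and 21 mM MgCl₂. Your mincing buffer is 2 mL stock, 20 µL of 2% BSA and 1.86 mL nuclease-free water. Your wash is equal parts stock and water, with RNase inhibitor at 40 U/mL.

1. Drop the tissue straight from dry ice into a well holding 1 mL of mincing buffer on ice.
2. Cut it finely with spring scissors for one minute.
3. Pipette for 30 seconds with a P1000 and another 30 with a P200.
4. Run it through a 40 µm strainer and then a 20 µm strainer so debris won't clog the chip.
5. Rinse the well and both strainers with 1 mL of mincing buffer, then add 3 mL of wash.
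6. Spin for five minutes at 500 g and 4°C.
7. Resuspend in 20 µL of wash per milligram of tissue, which is 800 µL for yours.

Do a spare first and stain it. You want free nuclei with smooth edges against a fairly clean background. If they are blebbed or burst, handle them more gently. A poor count may mean you destroyed them, so only work the tissue harder if you see nuclei stuck in cells or fragments.

That check matters because the evidence is qualitative, and the times and salts have not been optimized. If nuclei swell, compare these buffers with versions at the full stock salt concentrations.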